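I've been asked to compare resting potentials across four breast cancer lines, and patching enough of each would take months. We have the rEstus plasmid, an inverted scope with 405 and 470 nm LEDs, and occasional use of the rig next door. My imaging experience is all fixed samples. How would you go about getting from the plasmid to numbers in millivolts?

I'd image hundreds of cells per line and use the rig only to calibrate ratio against voltage.

1. Check that both LEDs reach the sample through one dichroic, around 495 nm, with a GFP emission filter such as 525/50. Use a 40x objective with high numerical aperture.
2. Transfect in glass-bottom dishes, keeping untransfected controls. Image 24 to 48 hours later at matched confluence and temperature, in phenol red-free HEPES saline with glucose.
3. Take back-to-back image pairs, starting around 100 ms each, and discard the first second while photoswitching settles. Avoid saturation, fix the settings and order, and focus in dim light, since live cells and the sensor are light sensitive.
4. Subtract background, correct for autofluorescence and uneven illumination, and calculate 470/405 using one thin membrane mask, drawn at 470, for both channels. Check it against the 405 images in each line and exclude internal spots. Sensor inside the cell can be dark at 470 yet bright at 405, making cells read too depolarized even after autofluorescence correction.
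5. Voltage-clamp five to ten cells per line, imaging steps from −100 to +40 mV and masking the same way. Fit a Boltzmann curve and invert it to get millivolts.
6. Measure at least three independent cultures per line, treating cultures as your replicates.

Calibration belongs to the optics, so borrow the amplifier and manipulator or do all your imaging next door. A fluorescent reference slide imaged daily will track LED drift.

If patching falls through, calibrate with gramicidin and graded potassium, replacing sodium with NMDG, though this is less accurate. Pilot one line first: high potassium should lower the ratio.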